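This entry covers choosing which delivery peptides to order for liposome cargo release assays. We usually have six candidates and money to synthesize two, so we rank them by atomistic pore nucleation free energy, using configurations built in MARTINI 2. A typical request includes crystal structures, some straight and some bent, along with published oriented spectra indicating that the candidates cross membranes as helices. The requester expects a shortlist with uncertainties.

1. Give every candidate with evidence of spanning helices an unbroken helical assignment. This step matters most. Automatic assignment can turn a crystal bend into a hinge, which allows U-shaped insertion. Those conformations outlive atomistic sampling and can penalize bent candidates by tens of kJ/mol, scrambling the shortlist. Retain a hinge only where evidence shows sharp bending within pores. Natural bends can return after backmapping.
2. Set ξ to the smoothed fraction of transmembrane cylinder slices holding water or phosphates. Use 0.2 nm coarse-grained and 0.1 nm atomistic slices, adjusting their count until flat, bare bilayers give about 0.2, so both resolutions share a baseline.
3. Adsorb peptides on a single leaflet, pull to 0.7 in 50 ns at 30,000 kJ/mol, and maintain that value for 5 µs, because entry is slow. If none enters, restart aiming 0.025 higher.
4. Reach 1 through stages of about 0.1, each lasting 500 ns, so the lining can adjust.
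5. Space windows by 0.05 up to 0.7 and by 0.025 above it for overlap. Equilibrate each for 500 ns before backmapping, while relaxation is cheap.
6. Simulate about 50 ns per atomistic window, with 5,000 kJ/mol in the lower range and 10,000 in the upper. Remove the initial 10 ns as equilibration, then use weighted histogram analysis.
7. Prepare three replicas from scratch for uncertainties, plus a bare bilayer for reference.
8. Record U-shaped and spanning counts before and after backmapping. Verify stable tilts and a flattening profile at the onset of lining, because trapped systems also give unchanging curves.
9. Where affordable, repeat bent candidates with hinges and list those results separately, flagging any change in rank. The helical default rests on limited evidence, and findings elsewhere are mixed, so check the shortlist against the release assays.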